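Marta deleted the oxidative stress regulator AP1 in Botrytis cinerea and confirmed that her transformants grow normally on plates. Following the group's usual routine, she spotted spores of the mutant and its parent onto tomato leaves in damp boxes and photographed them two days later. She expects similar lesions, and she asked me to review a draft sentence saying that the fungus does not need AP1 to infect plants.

Similar lesions would not justify that sentence. Detached tomato can mask antioxidant defects, and losing AP1 can weaken infection elsewhere, though Arabidopsis may miss it too. Marta should inoculate attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato, fit strain, host and strain × host with run and plant effects, and report hosts separately if the interaction holds. Next, she should compare burst-impaired RBOHD Arabidopsis with normal plants. Host oxidants are implicated if the mutant/parent lesion ratio rises convincingly on impaired plants. Evidence for the host ranking is limited, so her panel also checks it.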